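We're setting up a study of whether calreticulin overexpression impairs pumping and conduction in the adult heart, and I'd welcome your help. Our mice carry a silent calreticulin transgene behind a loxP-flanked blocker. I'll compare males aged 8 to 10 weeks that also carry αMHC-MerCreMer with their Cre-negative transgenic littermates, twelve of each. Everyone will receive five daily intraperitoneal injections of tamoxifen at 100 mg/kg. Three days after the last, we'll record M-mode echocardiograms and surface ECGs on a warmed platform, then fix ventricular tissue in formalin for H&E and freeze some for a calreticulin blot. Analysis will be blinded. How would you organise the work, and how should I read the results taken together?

Only one of your groups has MerCreMer, and you are measuring three days after a heavy tamoxifen course. Activated MerCreMer can itself cause dilation, reduced contraction, inflammation and sometimes rhythm disturbances, without any floxed target. Five doses of 100 mg/kg are well within the range that does this, and day three falls within the acute period. Cre-negative littermates control for tamoxifen alone, so your double transgenics may well look worse even if calreticulin is harmless.

Add twelve MerCreMer-only males, matched for background and Cre copy number and injected identically. Pilot a gentler regimen, such as 20 to 30 mg/kg daily for three days, and confirm induction by blot. Record baseline echocardiograms and ECGs, then make the main measurement about four weeks after dosing, when the transient dysfunction has usually subsided. Keep the Cre control even then, because high doses can leave scars. Mix genotypes across sessions, hold temperature and anaesthesia steady, and collect tissue after the final recording, adding a collagen stain.

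Raised calreticulin with lower fractional shortening, larger chambers or longer PR and QRS intervals than in both control groups would support your hypothesis. Similar impairment in both Cre-positive groups would point to Cre toxicity. In the current design, the blot would confirm induction, but agreement between echo, ECG and histology could not identify the cause, since Cre injury can affect all three.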